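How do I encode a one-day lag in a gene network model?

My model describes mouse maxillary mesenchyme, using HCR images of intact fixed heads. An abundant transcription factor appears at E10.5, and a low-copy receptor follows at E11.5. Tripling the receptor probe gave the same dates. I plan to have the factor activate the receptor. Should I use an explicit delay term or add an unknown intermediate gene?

Either choice could model a lag that does not exist. Scarce transcripts can register late in intact fixed faces, and tripling the probe does not exclude that, even if other tissues stain.

Redate both genes by HCR on serial fresh-frozen maxillary sections, fixed after cutting. Include E10.5 and step backward until signal matches adjacent no-probe controls in several embryos. Support for this bias is narrow, so compare the new dates with your originals.

Fit a delay only if it survives sectioning. If both genes emerge together, leave their order unresolved in the network.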